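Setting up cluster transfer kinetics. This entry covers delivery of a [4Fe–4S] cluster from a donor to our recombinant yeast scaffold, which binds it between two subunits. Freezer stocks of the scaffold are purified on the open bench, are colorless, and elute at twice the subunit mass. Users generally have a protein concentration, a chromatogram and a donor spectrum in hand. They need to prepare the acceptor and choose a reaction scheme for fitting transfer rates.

Establish what the acceptor is before fitting anything. Colorless stock may be paired by a stray metal in the cluster site. Rates could then reflect metal displacement, and a scheme starting from an empty dimer would be wrong.

1. Incubate stock in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature, because reductant leaves metal bridges intact. Verify removal by elemental analysis.

2. Size stripped and untreated samples at matched concentrations in degassed, reducing buffer. Halving of the size implicates a metal bridge.

3. Test a folded mutant with alanines replacing the bridging cysteines. Monomer with and without chelation locates the link.

4. Remove the chelator, which would compete for iron. Reconstitute a portion anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, then desalt. Colored dimer from wild type alone shows that the cluster pairs the subunits.

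5. If these agree, use stripped monomer as the acceptor and include dimerization in the scheme. Keep a preformed dimer model if pairing survives both mutation and verified stripping.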